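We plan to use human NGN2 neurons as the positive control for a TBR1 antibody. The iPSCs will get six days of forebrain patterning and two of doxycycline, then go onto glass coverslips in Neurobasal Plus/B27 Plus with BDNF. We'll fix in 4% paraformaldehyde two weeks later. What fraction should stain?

That depends on something upstream of the staining: your cells enter a maturation medium while their identity is still forming. Cells at that stage can take ingredients meant to sustain them as directions about what to become.

Here the cells are two days into induction, and the medium is Plus. Immediate exposure pushes them toward a posterior identity despite patterning, raising HOXA1 and lowering TBR1. Retinoids in the supplement are suspected, though unproven. Expect a weakened positive control, which could make you discard a good antibody. I can't give you a percentage for it.

Keep the six days of patterning ahead of doxycycline, but replate in standard Neurobasal with B27 without vitamin A. Stay retinoid-free for seven days and only then move to Plus, which by that point changes gene expression little. On that schedule, a working antibody should label roughly 80% of cells two weeks after replating.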